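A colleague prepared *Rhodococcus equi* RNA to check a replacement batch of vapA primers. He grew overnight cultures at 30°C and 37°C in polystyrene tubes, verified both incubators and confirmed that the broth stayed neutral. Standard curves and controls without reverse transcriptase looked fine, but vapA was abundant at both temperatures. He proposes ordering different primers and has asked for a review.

Repeat the cultures in glass, from the starter onward, before ordering anything. The primers may be reporting real transcript, because plastic can activate vapA at 30°C and erase most of the expected difference. None of his checks would catch that.

He should include several of his current tubes at 30°C, keeping volume and shaking identical. Higher expression there than in glass would implicate the tubes, a check worth making because the supporting evidence is slim. Simply buying polypropylene is no remedy, since several polymers can do this, and even lots of one product differ.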